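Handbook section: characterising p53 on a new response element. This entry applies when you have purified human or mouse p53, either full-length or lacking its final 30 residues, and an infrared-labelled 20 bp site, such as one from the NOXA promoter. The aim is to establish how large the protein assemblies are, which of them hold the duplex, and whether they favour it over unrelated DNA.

Use mild glutaraldehyde fixation followed by cold SDS-PAGE. The duplex runs with single, double and triple tetramers. Do not rule this out because glutaraldehyde reacts poorly with duplex DNA, or you will lose the pairing of size and DNA that a native shift does not readily provide. The recipe works, although a direct comparison with standard gel shifts is lacking.

1. **Assemble 50 µl containing up to 2.5 µg p53 and up to 250 ng duplex.** Prepare a tube without DNA too, to show the bands that protein forms by itself.
2. **Hold for 5 minutes on ice, then 15 minutes at 25°C.** Complexes need to form before they are fixed.
3. **Add 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C.** This gives about 0.025% and links the subunits so that assemblies survive SDS.
4. **Add SDS buffer on a constant schedule, and do not heat.** These are safeguards, since the DNA could be attached, physically trapped, or reversibly held by protein that remains partly folded.
5. **Run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours.** Retention is established in the cold. Include markers to estimate apparent size.
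6. **Scan the dye, then stain for protein.** The scan locates retained DNA, and the stain locates the assemblies.
7. **Call binding from the dye.** Higher protein bands appear whether or not DNA is present.
8. **Test specificity by competition with a nonspecific duplex bearing a different dye.** Unrelated DNA also labels the single tetramer and, more faintly, the double, so labelling alone does not show preference.

Do not calculate affinities or off-rates from these bands, because fixing perturbs the equilibrium and an unknown share of the DNA survives the run. Use an unfixed assay for those numbers. For this characterisation, record each band's apparent size beside its signal in both dye channels.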